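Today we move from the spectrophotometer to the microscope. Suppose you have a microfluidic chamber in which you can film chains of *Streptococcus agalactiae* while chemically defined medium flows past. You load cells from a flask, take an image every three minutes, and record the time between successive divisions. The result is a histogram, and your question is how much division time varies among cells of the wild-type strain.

A quick reading of that histogram could mistake two genotypes for variation within one. Why? If you conditioned the loading flask in defined medium, you may have enriched mutants of FabT, which represses fatty acid synthesis. One to three overnights can bring them to a fifth of the population or more, and the camera cannot tell you which cells they are.

So raise three separate cultures in Todd Hewitt, where this selection has not been seen. Refresh them in that broth to an OD600 near 0.4 and keep a pellet of each. Wash twice in sugar-free defined medium and load immediately. Let the cells settle in on the microscope, and report their first one or two divisions separately. Keep the film short, because generations in the chamber count too.

Then amplify *fabT* from the pellets and from cells recovered in bulk afterward. Double Sanger peaks signal a mixture, although variants under roughly 15–20% may stay hidden.

Our knowledge here rests on one strain background and one recipe. To test yours, sequence triplicates after one and three passages in each medium.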